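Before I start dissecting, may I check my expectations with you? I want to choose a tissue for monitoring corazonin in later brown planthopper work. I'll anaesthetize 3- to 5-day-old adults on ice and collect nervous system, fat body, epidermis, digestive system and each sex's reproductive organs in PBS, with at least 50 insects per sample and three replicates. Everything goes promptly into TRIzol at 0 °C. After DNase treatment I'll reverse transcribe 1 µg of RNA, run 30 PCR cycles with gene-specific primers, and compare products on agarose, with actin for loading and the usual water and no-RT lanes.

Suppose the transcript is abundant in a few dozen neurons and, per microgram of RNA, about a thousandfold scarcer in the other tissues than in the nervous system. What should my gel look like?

The first consideration is whether a few dozen neurons supply enough transcript after dilution by the rest of the nervous system. As a rough estimate, thousands to tens of thousands of copies per neuron could give a million copies per microgram of nervous system RNA. A typical aliquot of cDNA would then contain 10,000 to 100,000 templates, which is ample for 30 cycles. Dilution should not hide the signal, provided the dissection includes the brain.

The second is whether endpoint PCR erases the contrast. A thousandfold difference represents ten or eleven cycles, so the other tissues would start with roughly 10 to 100 templates. At realistic efficiency, 30 cycles gives about a hundred-millionfold amplification, yielding roughly 0.3 to 3 ng of a 300-base-pair product. That is around the detection limit on agarose, while the nervous system reaction yields hundreds of nanograms and approaches plateau. Making the lanes look alike would require about a hundred times more template than estimated, or substantially more cycles.

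The gel should therefore show a strong band of the expected size in the nervous system, with faint or invisible bands in fat body, epidermis, gut and reproductive organs. Actin should be similar throughout, and the water and no-RT lanes should be empty. Faint peripheral bands would fit the assumed expression, although their brightness would not measure the fold difference. The nervous system is the tissue to monitor.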